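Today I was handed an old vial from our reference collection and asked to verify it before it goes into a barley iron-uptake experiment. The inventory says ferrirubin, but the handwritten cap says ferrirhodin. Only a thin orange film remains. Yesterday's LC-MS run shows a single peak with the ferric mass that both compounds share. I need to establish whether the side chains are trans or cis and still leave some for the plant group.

I could fragment yesterday's ion, but either iron complex would look much the same. Degradation would waste material. Instead I will demetallate a little with 8-hydroxyquinoline and fragment the protonated free ligand. If it came from ferrirubin, the trans isomer, I expect abundant ejection of internal hydroxyornithine (130.074 Da) with every acyl group retained. If it came from ferrirhodin, acyl groups should mostly leave one after another, 112.052 Da apiece. I want high resolution to exclude acyl plus water (130.063 Da). The precedent is slim, so anything ambiguous means buying standards.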